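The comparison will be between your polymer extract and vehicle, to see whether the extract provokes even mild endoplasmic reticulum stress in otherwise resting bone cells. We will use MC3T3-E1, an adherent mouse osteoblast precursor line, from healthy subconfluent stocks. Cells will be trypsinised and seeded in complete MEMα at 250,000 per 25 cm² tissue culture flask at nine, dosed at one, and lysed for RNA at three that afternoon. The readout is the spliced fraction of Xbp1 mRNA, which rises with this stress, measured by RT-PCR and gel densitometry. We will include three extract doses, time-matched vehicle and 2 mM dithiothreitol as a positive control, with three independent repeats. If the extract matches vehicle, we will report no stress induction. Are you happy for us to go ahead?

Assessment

Xbp1 splicing responds within tens of minutes to a strong insult, so two hours is ample for dithiothreitol. An extract acting slowly could be missed, but you can handle that by stating the exposure time in your conclusion. Crowding and starvation are not concerns either, since 250,000 cells on 25 cm² is only 10,000 per cm², in complete medium.

The state of the cells at dosing matters more. This assay is normally run on established monolayers, where splicing is low and steady. At one o'clock, yours will be just four hours past trypsinisation. They will probably have attached, but they will still be spreading, replacing cleaved surface proteins and adjusting to fresh serum. Those replacement proteins, along with new matrix, fold in the endoplasmic reticulum, so replating could itself raise splicing during your experiment. Healthy stocks do not protect you, because the disturbance comes afterwards.

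Would the time-matched vehicle cancel that out? It would if the two effects simply added, but the spliced fraction has a ceiling, and an active stress response adapts. As an illustration, a rise from 5% to 15% is obvious on a gel, whereas the same insult on a drifting background of 40% could vanish into densitometry noise. Three repeats would all share that background. Dithiothreitol at 2 mM could still drive splicing nearly to completion, so the controls would look convincing without showing that mild stress was detectable. And even a true match to vehicle would describe recovering cells, when your question concerns resting ones.

I would change the schedule before you start. I cannot say how much replating raises splicing in this line, but I am fairly confident that four hours is too short to support a negative claim. Seed about two days ahead, keep the cultures subconfluent, and dose in a small volume without changing the medium. Add a low dithiothreitol dose giving only partial splicing, so that a match to vehicle comes with evidence of sensitivity.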